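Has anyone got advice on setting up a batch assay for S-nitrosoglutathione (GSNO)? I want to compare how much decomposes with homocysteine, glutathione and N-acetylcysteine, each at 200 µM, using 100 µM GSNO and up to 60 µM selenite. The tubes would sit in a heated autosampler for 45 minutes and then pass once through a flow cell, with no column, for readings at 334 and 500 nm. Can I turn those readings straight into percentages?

Check that endpoint on a scanning spectrophotometer first. With cysteine and about 10 µM or more selenite, A334 is known to fall and then rise again as secondary products form. A late reading underestimates decomposition, and subtracting A500 does not fix it. Your three thiols form absorbing products more slowly, so they may not obscure your result, but your flow cell will see whatever has accumulated by 45 minutes.

1. For each thiol, prepare mixtures at 60 µM selenite with and without GSNO, using your intended buffer and temperature. Include a control with no selenite.

2. For the complete mixture, scan GSNO alone in a 1 cm cuvette, add selenite, and add the thiol last. Collect full spectra of each mixture every 30 seconds through the whole 45 minutes.

3. Plot A = A334 − A500 and look for loss of the 334 nm band. The endpoint is acceptable when A does not rebound and the GSNO-free blank does not rise. You need both conditions.

4. For a thiol that passes, use the autosampler and calculate 100 × (A_start − A_end)/A_start.

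5. For one that fails, keep recording time courses. Report 100 × (A_start − A_min)/A_start as a lower bound, with the time of the minimum, because products may already be absorbing then. Don't just subtract the blank, as GSNO may change product formation.

6. To obtain an actual extent for that thiol, reduce the selenite and repeat the check. With cysteine, 0.5–3 µM works, so that is a sensible place to start. The reaction will be slower and won't tell you the extent at 60 µM.

7. Confirm nitric oxide release by looking for nitrite above the controls with a Griess assay. Recovering only about 70% doesn't in itself mean GSNO is left.

Run the scans before loading the batch, and use the single reading only for the thiols that pass.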